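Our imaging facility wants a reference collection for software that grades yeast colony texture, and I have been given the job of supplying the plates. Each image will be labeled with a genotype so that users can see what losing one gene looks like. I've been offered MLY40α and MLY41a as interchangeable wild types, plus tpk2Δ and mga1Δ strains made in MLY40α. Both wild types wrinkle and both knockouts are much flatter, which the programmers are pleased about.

The labels are the product here, and these would be wrong. MLY40α carries 1216G>T in RIM15, creating a stop that removes the kinase domain, while MLY41a has the intact gene. The stop barely alters a colony by itself, but it makes the normally weak tpk2Δ and mga1Δ effects strong. Even photographed beside their own parent, these knockouts would pass off a two-gene phenotype as the loss of one gene.

First, I'll sequence RIM15 in all four stocks and check any genome data for other stops and frameshifts.

Second, and most importantly, I'll remake both deletions in MLY41a with its RIM15 verified. These will supply the single-gene images. The old knockouts can stay if they are labeled as double mutants.

Third, assuming the old and new knockouts differ, I'll cross each new one to a MATα rim15Δ strain from this lineage carrying a different marker. From the tetrads I'll collect several segregants of wild type, each single and the double in both mating types. MATα colonies are somewhat less complex independently of RIM15, so each mating type needs its own reference. Diploids are largely smooth and won't serve as controls.

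Fourth, I'll grow everything together on yeast extract and peptone agar with 0.5% glucose, photograph on day six, and have the images scored blind.

Fifth, within each mating type, I'll calculate each loss as the wild-type score minus the mutant score. A double's loss exceeding the sum of the single losses indicates synergy. The evidence for this interaction is qualitative, and arithmetic on ordinal grades is approximate, so I'll also restore RIM15 in the doubles and look for the milder phenotype.

Finally, I'll label the stop allele and the full deletion separately, since the stop is typically milder. I should warn the programmers that the doubles will retain some structure and that true tpk2Δ and mga1Δ singles may be hard to distinguish from wild type.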